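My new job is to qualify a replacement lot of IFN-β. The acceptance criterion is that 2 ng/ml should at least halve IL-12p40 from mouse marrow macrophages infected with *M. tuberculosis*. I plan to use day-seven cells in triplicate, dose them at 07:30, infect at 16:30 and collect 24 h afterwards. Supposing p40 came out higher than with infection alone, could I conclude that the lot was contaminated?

I would be judging a reagent by the direction of a response, with a long wait between reagent and challenge. Direction needn't be a fixed property of a signalling molecule. Cells adjust to it during the wait, and may meet the challenge more responsive than before.

My wait is nine hours, in the range where sound IFN-β can increase p40, probably by priming the macrophages. So a rise wouldn't establish contamination, and I could end up returning a perfectly good lot. Measuring IL-10 wouldn't rescue the test, because a rise there doesn't guarantee a fall in p40.

The criterion needs a schedule attached. IFN-β cuts p40 and TNF-α when it accompanies infection, but enhances them when it precedes infection by 8–12 h. Support for the enhancement is narrow, though it comes from just this dose and cell type.

I'll dose at 16:30 with the bacteria, running the old lot, the new lot and untreated infected wells side by side. The old lot should remove about two thirds of the p40. Only if it passes and the new one fails on that same plate will I question the replacement.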